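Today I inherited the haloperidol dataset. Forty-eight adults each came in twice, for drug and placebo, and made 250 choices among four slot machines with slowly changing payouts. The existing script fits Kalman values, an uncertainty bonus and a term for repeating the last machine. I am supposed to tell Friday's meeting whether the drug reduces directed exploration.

I should replace the repeat term with a whole-history trace: starting from zero, H ← H + α(chosen − H) for every machine, with chosen coded 1 or 0. Otherwise lingering repetition looks like uncertainty avoidance, and a drug that weakens it could mask falling exploration.

I'll fit a softmax of β(value + φ·bonus + ρH), with hierarchical drug shifts on β, φ and, crucially, both ρ and logit α. For the bonus, I'll cross-validate Kalman uncertainty against counting distinct machines tried since this one. Evidence for masking is limited, so I'll report φ's shift with and without the trace.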